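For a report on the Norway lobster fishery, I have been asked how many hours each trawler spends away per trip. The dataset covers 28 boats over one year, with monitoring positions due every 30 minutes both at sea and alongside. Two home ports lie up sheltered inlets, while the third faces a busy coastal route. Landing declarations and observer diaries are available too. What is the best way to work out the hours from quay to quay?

Build trips from inferred port calls as well as recorded ones. Units go quiet even where they must transmit, leaving perhaps an eighth of trips without a quayside record at one end. Simple boundary crossings would join or mistime these, and labelling the gaps would not recover their hours.

Clear out impossible speeds, then draw zones of about 10 nautical miles for the inlet ports if boats approach only to call. Keep the coastal zone tight.

From each gap, deduct the steaming time from the last fix to the quay and onward to the next fix. Declare a call when an approaching boat resurfaces departing with time enough to have berthed. At the coastal port, also use speed to exclude passing boats. Adjust each port's limits using the diaries, and seek a matching declaration from a reachable port.

Next, restore travel to the quay. Use distance divided by speed at the tight zone, and average inbound and outbound times from unbroken tracks at each inlet. Otherwise, wide zones cost around three hours per trip. Remove fragments of about four records or fewer, and distrust durations under 200 minutes.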